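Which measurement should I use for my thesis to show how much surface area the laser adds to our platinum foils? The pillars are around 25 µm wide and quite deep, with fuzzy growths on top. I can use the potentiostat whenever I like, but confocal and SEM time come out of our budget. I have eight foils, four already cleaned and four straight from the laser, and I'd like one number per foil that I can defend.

Use electrochemical surface area from hydrogen underpotential deposition. It's free and includes the fuzz and sidewalls that confocal misses.

- Clean all eight identically, without sonicating, which can break off fuzz and pieces of pillar while the surface still looks intact. If the cleaned four were sonicated, report them separately, as they may understate the added area. Measuring the uncleaned four beforehand shows what cleaning changes.
- Cycle in deaerated 0.5 M sulfuric acid from 0.05 to 1.4 V versus RHE at 50 mV/s until stable.
- Integrate hydrogen desorption up to 0.4 V, subtract the double layer baseline, and divide the charge by 210 µC/cm².
- Divide by the masked geometric area for one roughness factor per foil, and compare with untextured foil.

Repeat at 20 mV/s, since matching charge suggests you're reaching the deep recesses. If the peaks stay indistinct, use the double layer capacitance ratio against flat foil. One SEM session is enough for illustration.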